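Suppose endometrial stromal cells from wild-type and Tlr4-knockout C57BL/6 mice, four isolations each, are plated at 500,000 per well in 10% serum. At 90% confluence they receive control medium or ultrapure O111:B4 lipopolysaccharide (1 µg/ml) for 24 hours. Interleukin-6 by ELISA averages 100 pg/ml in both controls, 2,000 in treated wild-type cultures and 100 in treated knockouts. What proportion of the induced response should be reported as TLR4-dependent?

Lipopolysaccharide activates the TLR4–MD-2 complex, helped by binding protein and soluble CD14 in serum, and the resulting NF-κB signalling drives interleukin-6 production. An ultrapure preparation minimises the lipoprotein contaminants that would stimulate TLR2. The induced response is the treated value minus the control value for each genotype, which gives 1,900 pg/ml in wild-type cells and zero in knockouts.

Could the knockout cells be unable to respond to anything? That would require a second defect, because deleting Tlr4 leaves MyD88, NF-κB and the other receptors intact. These cells share the wild-type background, grow to the same confluence and secrete the same basal interleukin-6, so nothing suggests such a defect. Loss of the receptor fully explains their behaviour.

The TLR4-dependent proportion is therefore (1,900 − 0)/1,900, or 100%. The 100 pg/ml remaining in knockouts is basal secretion, so a figure of 95% would be incorrect. Report that, within assay precision, all of the induced interleukin-6 response at this dose and time was TLR4-dependent.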